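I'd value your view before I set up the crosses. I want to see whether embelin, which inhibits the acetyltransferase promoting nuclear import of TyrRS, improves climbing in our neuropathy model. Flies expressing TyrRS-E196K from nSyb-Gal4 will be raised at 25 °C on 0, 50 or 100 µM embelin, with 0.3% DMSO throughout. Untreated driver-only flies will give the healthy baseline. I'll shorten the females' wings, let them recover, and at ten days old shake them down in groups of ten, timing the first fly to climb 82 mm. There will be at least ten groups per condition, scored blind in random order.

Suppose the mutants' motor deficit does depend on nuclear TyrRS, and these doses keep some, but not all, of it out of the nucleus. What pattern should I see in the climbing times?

Let's start with what the stopwatch responds to. We are timing the fastest of ten flies, so we measure how promptly the best performer responds to the shake and how fast she walks. One unusually mild fly could hide a deficit in the other nine. However, every mutant carries the same driver and transgene and gets the same food as her group, so we expect the whole distribution to shift, including its fast end. This would mislead us badly only if escapers were common, and nothing here suggests that they are.

What else could shorten the time? Embelin or DMSO might make any fly livelier. DMSO is at 0.3% in all the mutant groups, so it cannot create a difference between doses. Embelin does have other targets, but to mimic rescue it would have to speed up impaired flies by a sizeable part of their deficit, and we have no particular reason to expect such a stimulant effect. Driver-only flies on 100 µM embelin would be a useful check when we come to claim specificity, but this possibility doesn't alter our prediction.

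Now let's imagine that nuclear TyrRS had nothing to do with the deficit. We would most likely see all three mutant groups climbing about equally slowly, or the top dose doing slightly worse if it were mildly toxic. The assay can distinguish that outcome from rescue.

Under your assumptions, then, we should see partial rescue. Driver-only flies will have the shortest times, mutants on vehicle the longest, and embelin-fed mutants will fall in between. We expect 100 µM to be somewhat faster than 50 µM if it excludes more TyrRS from the nucleus, although the two may overlap if the effect is levelling off. Both should remain slower than the healthy baseline. We can set up the crosses as planned.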